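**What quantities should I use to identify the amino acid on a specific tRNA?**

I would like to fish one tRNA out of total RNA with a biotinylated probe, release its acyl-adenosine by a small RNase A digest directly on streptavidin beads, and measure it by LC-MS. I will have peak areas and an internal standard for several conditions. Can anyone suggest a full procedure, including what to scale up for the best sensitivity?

**Best answer:** Most people reach for more beads first, expecting better capture. But once the rated capacity covers the probe, doubling the beads in a digest of around 20 µl loses about 60% of the signal. A weak peak gets weaker, and uneven bead amounts look like differences in charging.

Begin with just enough capacity, as in this procedure.

1. Combine 500 pmol of probe with 250 µg of total RNA in 500 µl of 2× SSC at pH 4.8. Hold at 50°C for an hour.
2. Let it cool, bind to 0.5 mg of beads rated for 625 pmol in total, and wash.
3. Take the beads up in 10 µl of the same buffer. Digest for ten minutes at room temperature with 11 µl of RNase A at 1.51 U/µl in 200 mM sodium acetate.
4. Stop with 2.2 µl of 50% trichloroacetic acid, wait ten minutes, and centrifuge at 21,000 × g for another ten.
5. Measure the supernatant volume, because the beads bring along varying amounts of wash. Put internal standard into a fixed aliquot and run it.
6. Calculate signal as (2′ area + 3′ area) ÷ standard area × total supernatant volume ÷ aliquot volume.
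7. Confirm that no product appears when you omit RNase or substitute an unrelated probe.

That bead mass is a working amount and may not be the optimum. The penalty is established only for *E. coli* phenylalanine tRNA on one magnetic product, at 0.5 versus 1 mg. For your system, run replicate portions of one RNA preparation at a just-sufficient mass and at twice that.

For sensitivity, scale up the RNA. Expect about 75% more signal from 500 µg than from 250 µg, with no assurance beyond that. Choose the bead mass that gives more normalized signal, settle on an RNA input, and keep both unchanged across your conditions.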